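Whenever a measurement requires something to cross a barrier, a failure to cross can look exactly like having nothing to measure.

Take two groups of cells separated by a finely perforated membrane. No labelled fat passes between them, so you decide that they must touch to exchange it. Yet unfiltered fluid from the donors can deliver the label. Possibly the membrane was holding back bulky carriers.

Or take cellulose, which we analyse by breaking it into sugars with acid. Some coarse powders give too little glucose after the usual hour, probably because the acid has yet to work its way inside. Milling and longer soaking bring out more. One obstacle may block delivery and the other entry, but either would lower the reading.

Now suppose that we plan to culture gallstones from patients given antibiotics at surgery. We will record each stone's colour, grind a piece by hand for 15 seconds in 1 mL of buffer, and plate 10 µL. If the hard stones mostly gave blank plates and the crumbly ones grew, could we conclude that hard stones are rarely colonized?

Not yet. The hard stones could be our coarse cellulose, opening least under a fixed treatment. Their bacteria, like the stranded fat, might never reach the detector. Since we examine only 1% of the suspension, a difference in release could become an apparent difference in colonization. And we can't dissolve this barrier in strong acid, because we need living cells.

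Kidney stones suggest a way forward. Their counts are often barely detectable, and brief grinding seems to miss about a quarter of positives, probably through trapping. One short bead beating appears to set free more organisms than it kills.

Whether gallstones behave likewise needs testing. Split stones of both types into equal masses, and randomly assign one portion to grinding and the other to metal beads, starting with 15 seconds at about 8,000 rpm. Confirm a slurry and run blanks. If trapping explains the contrast, beating should turn some of those hard, negative stones positive.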